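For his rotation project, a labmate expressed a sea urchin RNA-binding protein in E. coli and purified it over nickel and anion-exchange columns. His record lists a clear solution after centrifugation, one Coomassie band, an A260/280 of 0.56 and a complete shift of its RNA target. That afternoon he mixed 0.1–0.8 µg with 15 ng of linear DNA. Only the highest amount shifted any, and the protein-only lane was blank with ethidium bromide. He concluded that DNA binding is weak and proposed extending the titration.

The thing to ask of a weak shift like this is whether RNA from the expression host is competing with the probe. That happens when an RNA-binding protein brings RNA through purification, and it is the reason to compare RNase-digested and undigested material before trusting the result. Such preparations typically absorb strongly at 260 nm and may stain for nucleic acid with no probe added.

His ratio of 0.56 is that of essentially pure protein, and the empty protein-only lane agrees. RNA absorbs so strongly that enough to occupy much of the protein would have raised the ratio plainly. Nuclease pretreatment should therefore change little, and he has no need to add it. The protein is also soluble and active on RNA.

He should go ahead with the longer series, raising protein in twofold steps while holding DNA, salt and volume constant. He should keep the DNA-only and protein-only lanes, follow the loss of free probe, and watch for precipitation at the top. "Weak DNA binding in vitro" is a fair reading, with sequence specificity still open.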